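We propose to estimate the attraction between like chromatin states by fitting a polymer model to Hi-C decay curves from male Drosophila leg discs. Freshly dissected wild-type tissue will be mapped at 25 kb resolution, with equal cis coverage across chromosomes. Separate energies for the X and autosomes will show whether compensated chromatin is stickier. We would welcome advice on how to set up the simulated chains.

Aneuploidy often undermines fly Hi-C modelling, but using wild-type tissue avoids that problem of cell lines.

My concern is that one adjustable quantity will be compared between systems under different mechanical restraints. When a model omits a restraint, the fit tends to push its consequences into whichever parameter is free.

Here each autosome is held against a homolog, the X is not, and the free parameter is stickiness. Simulated loss of pairing increases the relative share of mid- and long-range contacts at constant attraction, probably because a single fibre is more pliable. You could therefore obtain a distinct X energy with no chemical difference behind it. Neither equal coverage nor discarding inter-homolog contacts would prevent this.

Please represent pairing explicitly before fitting energies. Start with 10 kb beads, 1.5 kT bending rigidity and −0.1 kT same-state attraction. Tether autosomal homologs at about 100% of active, 75% of Polycomb and 50% of other beads. Run the X both with those tethers and with its copies apart and free to refold, keeping rigidity and attraction unchanged. Introduce an X-specific energy only if the untethered run still misses the data, and describe it as dependent on this model.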